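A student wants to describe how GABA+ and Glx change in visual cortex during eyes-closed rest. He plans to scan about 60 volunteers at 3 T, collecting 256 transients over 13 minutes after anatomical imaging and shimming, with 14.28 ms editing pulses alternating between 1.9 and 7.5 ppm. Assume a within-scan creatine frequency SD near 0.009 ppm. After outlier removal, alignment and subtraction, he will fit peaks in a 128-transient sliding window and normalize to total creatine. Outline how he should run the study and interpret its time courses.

The 1.9 ppm pulse alters the coupled GABA resonance at 3.0 ppm, so subtracting the 7.5 ppm transients removes creatine and reveals GABA plus co-edited macromolecules (GABA+), with Glx near 3.75 ppm. Editing efficiency depends on frequency, so drift could imitate a metabolic change. Here, however, 0.009 ppm is only about 1.1 Hz, against a pulse bandwidth of several tens of hertz. That is too little to matter, and alignment handles the small subtraction errors.

He should place the voxel consistently in visual cortex, shim, and keep volunteers still and awake with their eyes closed. After rejecting outliers and aligning, he should subtract balanced ON and OFF averages, fit each window, divide by creatine from that window, and average percentage changes across participants.

Each window spans 6.5 minutes, so the curves describe slow trends and neighbouring points share most of their data. He should therefore test per-person slopes or compare the two non-overlapping halves. Consistent trends can be read as gradual changes in GABA+ and Glx relative to creatine during rest.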